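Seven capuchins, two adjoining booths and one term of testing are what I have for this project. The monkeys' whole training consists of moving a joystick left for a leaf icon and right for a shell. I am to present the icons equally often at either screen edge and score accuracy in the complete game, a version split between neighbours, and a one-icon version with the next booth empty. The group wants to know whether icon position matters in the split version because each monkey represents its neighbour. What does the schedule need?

Everything rests on the empty-booth sessions, so I should picture a leaf monkey in one. A shell appears, and the right answer is to do nothing, which has never earned it food. Capuchins with only two-choice training move on nearly all such trials. Every leaf is then correct and every shell wrong, giving 50% on compatible trials and 50% on incompatible ones. I would get zero without having measured any sensitivity to position.

After go/no-go training, capuchins show the compatibility effect with nobody next door. I therefore cannot treat an untrained zero as support for a social explanation.

Since results differ between labs, my first table will show each monkey's absolute solo accuracy and its response rate to each icon. Any that clearly favour their own icon can have their solo effect estimated straight away. I expect rates near 100% for both icons, and those monkeys get the following:

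1. I centre the icons for 20 forced trials, 10 of each, and continue in blocks of 40. Moving correctly and holding still correctly each earn one 45 mg pellet. Errors cost 5 s of timeout.
2. I step the response window from 1 s up to 5 s, moving on after two blocks running at 80% or better.
3. Ahead of each test, I give 20 forced trials and then sets of 10 until 8 are right.
4. I test on 40 balanced side-presented trials with withholding rewarded and 40 with it unrewarded, varying the order. That covers the split game's reward pattern.

I should expect stillness on only about a third of no-go trials, and on few go trials. Retraining might itself create a solo effect, through old left-right associations or extra one-way practice, so finding one would not prove the paired effect nonsocial.

I will reserve the start of term for screening and training, confirm selective withholding at test, and then compare conditions in a binomial mixed model of accuracy with monkey as a random effect.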